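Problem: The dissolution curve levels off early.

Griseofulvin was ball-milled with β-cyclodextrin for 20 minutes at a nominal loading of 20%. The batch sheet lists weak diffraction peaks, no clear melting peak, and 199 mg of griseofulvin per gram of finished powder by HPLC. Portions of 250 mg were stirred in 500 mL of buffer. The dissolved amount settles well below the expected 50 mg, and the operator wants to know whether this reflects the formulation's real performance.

The figure of 199 mg per gram was measured on the finished powder, and it matches the 200 mg per gram that went in. Milling produces a false plateau when heat and shear at the impacts destroy part of a fragile or low-melting drug, leaving less in the vessel than the recipe implies. Griseofulvin melts at a high temperature, and this batch has kept its content. Each vessel did receive about 50 mg, so keep the nominal loading and read the curve as incomplete dissolution.

Continue with the ordinary checks:

1. Compare the plateau concentration with the drug's solubility in this buffer at the same temperature and cyclodextrin concentration. Complete dissolution would require 0.1 mg/mL, which is high for griseofulvin.
2. Look for floating powder, clumps or a mound beneath the paddle.
3. Pass a standard through the sampling filter to check for adsorption.
4. If solubility is limiting and you want a release rate, repeat with a smaller dose or a medium that provides sink conditions.

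Report percentage dissolved as 100 × dissolved mass / 50 mg.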